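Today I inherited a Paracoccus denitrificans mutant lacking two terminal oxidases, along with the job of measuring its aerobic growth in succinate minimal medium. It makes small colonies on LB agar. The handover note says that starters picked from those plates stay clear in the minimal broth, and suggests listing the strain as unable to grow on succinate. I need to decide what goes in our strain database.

Those starters faced two changes together, from rich to defined nutrients and from a surface to liquid. I cannot yet blame succinate. Bordetella bronchiseptica with only the Cta1 oxidase fails in defined broth when taken from blood agar, but grows about normally after a passage on the solid form of that broth. That is a qualitative observation in another species, so for my organism it is only something to test.

I will set our succinate medium with 1.5% agar, leaving all supplements the same, and restreak the mutant and wild type once. I will keep our usual temperature and inspect daily. If colonies appear, I will inoculate minimal broth at the same density from these plates and from fresh LB plates, using three independent cultures per strain and source. Then I will follow OD600 and viable counts.

Should only the cells from minimal agar grow, I will record a dependence on culture history, and sequence them against the parent stock to look for suppressors. Should both sources fail while wild type grows, I will record a probable defect in this broth.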